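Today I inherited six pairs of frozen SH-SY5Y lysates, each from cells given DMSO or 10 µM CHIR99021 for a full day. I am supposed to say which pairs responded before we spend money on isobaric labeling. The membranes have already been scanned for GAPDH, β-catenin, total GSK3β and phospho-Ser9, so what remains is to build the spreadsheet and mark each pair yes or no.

I'll make GAPDH the loading reference and allow total GSK3β to fall. This treatment can deplete the kinase as well as inhibit it, so insisting on matching bands could discard responders. For each target, I'll divide treated band/GAPDH by vehicle band/GAPDH. A pair gets a yes when loading is comparable and β-catenin rises beyond the scatter among vehicles. A GSK3β drop is permitted but optional. Phospho-Ser9/total won't decide anything, and I'll display both components beside it, because losing total protein raises that ratio even when phosphorylated protein is unchanged.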